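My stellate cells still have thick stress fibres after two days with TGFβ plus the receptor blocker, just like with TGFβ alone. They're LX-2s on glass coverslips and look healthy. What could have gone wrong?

Possibly nothing. LX-2s are already partly activated, and glass is stiff enough to maintain thick stress fibres without TGFβ. I would consider these explanations in order:

1. The baseline is already high. Compare untreated and blocker-only coverslips at identical exposure. If both have thick fibres, phalloidin cannot show your effect, so measure SERPINE1 or COL1A1 by qPCR at 24 hours instead.
2. Serum is maintaining the fibres through Rho signalling. Rest the cells overnight in 0.2 to 0.5% serum and treat in the same medium, at matched density.
3. The blocker is inactive or added too late. Use a fresh aliquot an hour before 2 ng/ml TGFβ1 and replace both daily. For SB431542, 10 µM is usual.

The quickest way to separate a drug problem from the other two is to stain for SMAD2/3 an hour after adding TGFβ. If the blocker prevents nuclear accumulation, it works. If TGFβ alone causes none, check your cytokine.

Should you need stress fibres as the readout, grow the cells on collagen-coated hydrogels of about 1 to 4 kPa for a few days before treatment to lower the baseline.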